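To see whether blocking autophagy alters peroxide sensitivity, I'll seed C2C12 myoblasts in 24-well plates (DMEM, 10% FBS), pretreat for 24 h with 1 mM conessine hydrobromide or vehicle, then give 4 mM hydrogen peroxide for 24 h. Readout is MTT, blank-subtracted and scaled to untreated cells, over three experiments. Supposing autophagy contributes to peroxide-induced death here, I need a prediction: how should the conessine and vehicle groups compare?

MTT reports the reducing activity of living cells, so protection can only show if cells survive the pretreatment. Conessine is a lipophilic steroidal amine that accumulates in lysosomes and impairs autophagic flux at roughly tens of micromolar. At 1 mM, some fifty to a hundred times higher, a compound of this kind should damage lysosomal and other membranes, and 10% serum is unlikely to bind enough to prevent that. Most myoblasts will probably be dead or detached before peroxide is added.

I therefore expect the conessine wells to read near blank, at or below vehicle plus peroxide, even if autophagy does contribute to death. Since 4 mM peroxide for 24 h is itself harsh, both groups may sit near the floor. Neither outcome would say anything about autophagy.

First check whether 1 mM was meant to be 10 µM. Titrate conessine alone over roughly 1–30 µM, confirm blocked flux by LC3-II and p62, and choose a peroxide dose leaving about half the signal. Under those conditions, the hypothesis predicts higher survival with conessine, relative to its own peroxide-free control.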